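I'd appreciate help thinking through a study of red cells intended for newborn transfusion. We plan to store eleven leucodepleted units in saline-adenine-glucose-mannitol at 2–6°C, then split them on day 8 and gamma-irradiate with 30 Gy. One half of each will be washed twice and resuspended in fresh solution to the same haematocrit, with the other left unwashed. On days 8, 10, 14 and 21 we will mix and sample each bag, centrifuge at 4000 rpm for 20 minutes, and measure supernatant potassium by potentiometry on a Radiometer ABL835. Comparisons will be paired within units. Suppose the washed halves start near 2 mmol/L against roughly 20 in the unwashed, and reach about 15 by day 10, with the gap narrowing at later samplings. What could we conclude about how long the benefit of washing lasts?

Washing removes accumulated potassium but doesn't repair the leak caused by irradiation, and the sodium pump barely works in the cold. A rise from 2 to 15 mmol/L in two days fits that.

Could the electrode be misreading this unusual fluid? Both halves are in similar additive solution and read on the same analyser, and a matrix bias of a few percent couldn't create a sevenfold rise. The early values that establish the rebound are within its range, and later samples above range just need routine dilution. Some narrowing of the gap is also expected, because the unwashed cells leak against a higher external concentration.

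You could conclude that washing cuts supernatant potassium by about 90% initially, but the low level is short-lived. Within 48 hours it is back to three-quarters of the pre-wash value, although still below the paired unwashed half. Your schedule doesn't resolve the course within those two days, so for newborns needing low-potassium cells, the results support transfusing as soon as possible after washing.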